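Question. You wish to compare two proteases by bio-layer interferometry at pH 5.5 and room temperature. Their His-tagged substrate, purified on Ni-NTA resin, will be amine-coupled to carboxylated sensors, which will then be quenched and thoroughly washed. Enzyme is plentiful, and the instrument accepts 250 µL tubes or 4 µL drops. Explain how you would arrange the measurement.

Model answer. A coated surface in acid raises the question of whether liquid volume will affect the reading. It can when material detaches and then collects near enough to return. His-tagged substrate on a Ni-NTA sensor behaves this way at pH 5.5. It leaches in a tube, imitating cleavage, but holds level in a drop, probably by rebinding.

That requires a reversible attachment. Here the tag serves only for purification, and the substrate is anchored by amide bonds, which are stable at this pH. There is no escape of intact substrate for a drop to offset.

I would therefore use tubes throughout, which also limits evaporation. I would record a baseline in 250 µL of reaction buffer, move to 250 µL of protease in the same buffer, and compare initial slopes at equal loading, with the ordinary buffer blank.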